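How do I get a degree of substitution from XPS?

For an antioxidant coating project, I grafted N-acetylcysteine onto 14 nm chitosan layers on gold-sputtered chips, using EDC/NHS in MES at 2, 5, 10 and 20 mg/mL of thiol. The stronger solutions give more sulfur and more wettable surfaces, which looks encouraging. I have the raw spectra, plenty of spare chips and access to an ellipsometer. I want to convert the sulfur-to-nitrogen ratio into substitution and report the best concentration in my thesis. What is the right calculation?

That ratio only means something if the sulfur is on chitosan. With such a thin adsorbed layer, concentrated N-acetylcysteine may evict the polymer and occupy the gold itself. Sulfur then goes up while your coating disappears. Work in this order.

1. Use your spares to extend the series down to 0.4 mg/mL. Run chips in plain buffer, in EDC/NHS without thiol, and in thiol without EDC/NHS to test for mere sticking. Make sure the pH is about 6.5 after the last addition, as chitosan dissolves in acid.

2. Compare dry thicknesses. This is your most important measurement. Dropping under the plain-buffer value means lost film, whereas dropping under only the EDC/NHS value could mean fewer reagent adducts.

3. Reprocess the spectra with Au 4f counted. Expect well under one percent from a sound coating. Growing gold on a shrinking film tells you it is detaching.

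4. Resolve S 2p into doublets near 162 eV for gold thiolate, 164 eV for thiol or disulfide, and 168–169 eV for oxidized species or MES.

5. Set aside every chip with either lost film or thiolate. Watch the middle concentrations, which can already be thinning with nothing visible at 162 eV. No subtraction makes these chips valid for substitution, because the leftover sulfur may be ungrafted.

6. On what remains, compute total sulfur × (164 eV area ÷ total S 2p area). Report the lowest concentration beyond which it barely increases.

7. Leave that coating in PBS at 37 °C for a week, and check that both layer and thiol survive.

Be wary of nitrogen as a denominator, since EDC/NHS adds some. Those reagents also strengthen amide-region absorption and improve wetting, and wetting can keep improving on damaged films.

Around 4 mg/mL is a reasonable first guess, but it rests on one system with barely detectable sulfur, and the displacement is inferred. Trust your own thickness and gold readings over that figure.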